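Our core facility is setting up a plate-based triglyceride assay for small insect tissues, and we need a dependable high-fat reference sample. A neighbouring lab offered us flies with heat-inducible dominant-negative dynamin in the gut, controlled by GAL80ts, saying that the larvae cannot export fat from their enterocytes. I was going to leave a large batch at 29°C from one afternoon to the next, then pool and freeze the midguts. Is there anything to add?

Shift them in the morning and dissect about 6 hours later. These guts are fatty only briefly. Large droplets occupy most of the posterior midgut at 6 hours, yet by the following day they have dwindled, so your high reference might contain no more triglyceride than ordinary gut. One unconfirmed explanation is that prolonged dynamin inhibition also cuts lipid entry.

Raise the larvae at 18°C to nearly the size you need. Split them into small lots and start each on warm food according to when you can dissect it. Check a few from each lot with Nile red.

Before scaling up, stain at 0, 3, 6, 9, 12 and 24 hours beside warmed driver-only larvae, and use the first point with loading like lipophorin knockdown. Older larvae may differ, because these timings come from pictures of second instars. No fold increase is established, so assign the pool's value by an independent assay.

If same-day work is awkward, ask for lipophorin knockdown itself, which keeps its lipid.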